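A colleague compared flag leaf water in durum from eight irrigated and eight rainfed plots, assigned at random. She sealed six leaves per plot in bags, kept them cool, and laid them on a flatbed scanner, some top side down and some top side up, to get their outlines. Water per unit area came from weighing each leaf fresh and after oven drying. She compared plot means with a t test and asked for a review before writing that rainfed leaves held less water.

These numbers arise from evaporation and geometry. The oven removes water from the whole thickness of the blade, the balance records the loss, and the scanner supplies the area over which that water was spread.

The mixed orientation would deserve attention if water had been inferred from infrared reflectance. A durum flag leaf's lower face generally reflects more near 860 nm and less near 1600 nm than its upper face, so an index built from those bands makes a flipped leaf seem wetter. Such data call for one fixed face, or a measure shown to be insensitive to face.

Her water values came from a balance, however. A leaf has the same mass and outline area whichever way up it lies. Her routine analysis is appropriate, and it can be reproduced as follows:

1. Confirm from the bench records that fresh masses were taken promptly and that drying continued to constant mass.
2. Convert each outline to square centimeters using the scanner resolution, checking that no blades were folded or overlapping.
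3. Compute (fresh mass − dry mass)/area for every leaf, in grams per square centimeter.
4. Take the mean of the six leaves from each plot. This gives eight independent values per regime.
5. Graph those values to look for outliers or strong skew.
6. Compare the regimes with Welch's test, using t = (m1 − m2)/√(s1²/8 + s2²/8), where m and s are the mean and standard deviation of each regime's plot values.
7. Report the difference with its 95% confidence interval, describing it as water per unit leaf area.

Nothing needs to be rescanned, and orientation needs no term in the analysis. Provided the interval supports a lower rainfed mean, she can write her conclusion as planned.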